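A familiar NMR pattern can persuade a chemist that a brominated compound has survived deprotection with hydrochloric acid. If the ring is very electron-rich, some may now carry chlorine, probably because acid makes bromination reversible. Mass spectrometry reveals the swap. Whenever a treatment can react at a second site, that site needs its own test.

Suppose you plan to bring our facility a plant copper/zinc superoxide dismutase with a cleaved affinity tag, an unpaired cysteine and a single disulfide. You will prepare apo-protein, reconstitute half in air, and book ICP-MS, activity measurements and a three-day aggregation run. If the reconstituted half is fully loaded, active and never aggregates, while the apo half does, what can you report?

Your preparation also offers a reagent a second site, so a changed molecule could pass as the intended one. For acid, read copper, and for bromine, read cysteine. Neither booked quality check examines it, so you might credit binding with the effects of damage.

Human SOD1 can emerge from reconstitution fully metalated and active, yet irreversibly oxidized at cysteine. It can then withstand conditions that aggregate cell-metalated protein, probably as a result. We can only suspect this in your enzyme.

Please include an as-isolated sample for metal analysis and aggregation, and a reconstituted sample stripped again. We will compare thiols by maleimide-PEG labeling and, if any are missing, seek +32 or +48 Da species. Until thiols prove intact and the inhibition reversible, report only that the preparation did not aggregate in three days, and that binding has not been distinguished from modification.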